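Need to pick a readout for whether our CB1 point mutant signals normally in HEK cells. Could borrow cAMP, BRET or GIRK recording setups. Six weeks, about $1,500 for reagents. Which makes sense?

I'd use BRET with a G protein dissociation sensor, such as TRUPATH Gi1 or GoA. It reads out close to the receptor, so it is less likely than cAMP to hide a partial defect through amplification, and plates give you full curves quickly. Plasmids, coelenterazine 400a, ligands and transfection reagent should fit your budget if culture supplies are covered. Check that the reader has BRET2 filters, around 410 and 515 nm, and order the plasmids now, or borrow the host lab's working sensor.

- In weeks one and two, get wild type working. Start with receptor, alpha, beta and gamma plasmids at 1:1:1:1, replate into white 96-well plates the next day, and read at 48 hours with about 5 µM substrate.
- In weeks three and four, run wild type, mutant and empty vector together, with CP55,940 from 10 pM to 10 µM, reading after five to ten minutes. Use 0.1% fatty acid free BSA to limit drug losses, and do triplicates in at least four independent transfections.
- Keep the last two weeks for repeats and curves with the endogenous agonist 2-AG and a partial agonist such as THC. Binding pocket mutations can be ligand specific, and efficacious agonists like CP55,940 or WIN may hide a defect when there are spare receptors. That masking doesn't occur in every system, so check whether the agonists agree in your cells before calling the mutant normal. Include rimonabant to check constitutive activity.

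Compare pEC50 and maximum response, and measure surface expression by ELISA or flow cytometry on unpermeabilized cells, using an extracellular tag or antibody. Otherwise, poor trafficking will look like poor signaling. Titrating wild type DNA lets you compare at matched expression. Decide beforehand what counts as normal, for example potency within threefold and a maximum within 20% for each agonist.

Choose cAMP if that assay is already running well next door or BRET isn't working by week two. Measure inhibition of the response to 1 to 10 µM forskolin, keeping receptor expression modest. GIRK recording is best if kinetics are the question, but its throughput is low for six weeks. A normal result supports normal G protein coupling only, so add arrestin BRET if the mutation is in an intracellular loop or the tail.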